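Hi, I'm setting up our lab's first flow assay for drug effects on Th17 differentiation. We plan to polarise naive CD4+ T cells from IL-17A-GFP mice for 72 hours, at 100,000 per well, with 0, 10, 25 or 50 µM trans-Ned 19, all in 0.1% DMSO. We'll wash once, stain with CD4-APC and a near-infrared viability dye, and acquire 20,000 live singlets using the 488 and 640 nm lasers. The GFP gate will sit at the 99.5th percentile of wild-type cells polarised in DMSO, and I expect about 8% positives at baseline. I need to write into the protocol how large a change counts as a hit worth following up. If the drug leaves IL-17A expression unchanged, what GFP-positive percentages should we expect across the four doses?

Our first guess would be 8% throughout, provided green signal means GFP at every dose. DMSO is matched, dead cells and doublets are excluded, and APC and the near-infrared dye should barely affect the GFP channel. Counting error is small too: √(0.08 × 0.92/20,000) ≈ 0.0019, or 0.19 percentage points.

But our gate comes from cells that never saw the drug. Ned 19 is itself fluorescent and labels acidic organelles, so one wash may not remove it. It is excited mainly in the ultraviolet, which makes our lasers reassuring. Still, we have not measured the 488 nm background after 72 hours at up to 50 µM. Weak excitation of accumulated compound, or extra autofluorescence from stressed lysosomes, could push negative cells over the gate.

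For illustration, if the share of negatives crossing it rose from 0.5% to 3%, we would gain about 0.92 × 2.5 = 2.3 points with no change in IL-17A. That could look convincingly dose-dependent, or mask real inhibition.

So we should expect about 8% in DMSO, while 10, 25 and 50 µM could read either the same or progressively higher on the fixed gate, by an amount we cannot predict. We should polarise wild-type cells at every dose and set each gate at its matching 99.5th percentile. We can then be fairly confident of roughly 8% at all four doses, unless background rises enough to bury dim GFP cells, which those wells would warn us about.

For the protocol, let's provisionally call a hit a change of at least a quarter of baseline, 0.25 × 8 = 2 points, using those gates, with a confidence interval excluding zero across at least three mice. That cutoff is a judgement until we know our replicate variation.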